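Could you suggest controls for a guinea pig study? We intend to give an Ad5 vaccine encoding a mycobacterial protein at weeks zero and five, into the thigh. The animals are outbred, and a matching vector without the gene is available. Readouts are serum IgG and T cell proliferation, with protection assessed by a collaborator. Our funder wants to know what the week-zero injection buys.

Your first injection immunizes against two things, the protein and the particle that brings its gene. Whenever a later dose relies on that same particle, immunity to it can get in the way, even in animals whose first dose carried no gene.

If you used the matching vector as your placebo, those guinea pigs might respond poorly at week five, and the funder would be told that priming buys more than it does. That is the usual outcome in mice, where earlier Ad5 blunts or wipes out antibody and CD8 responses to encoded antigens. There are exceptions, including stronger antibody responses to epitopes on the capsid fiber, and findings vary among laboratories. Guinea pigs need their own check.

Because empty Ad5 can't be assumed inert, give your main control group buffer at week zero and vaccine at week five. Report the two-dose group's advantage over these animals, in mean log titer, as the value of priming. Alongside them, run an empty-vector-then-vaccine group at the same particle dose, and a buffer-only group for baseline protection.

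The gap between the two groups vaccinated only at week five measures what vector exposure does. Estimate it with a confidence interval for IgG, again for T cells, and again for protection, allowing each to go in either direction.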